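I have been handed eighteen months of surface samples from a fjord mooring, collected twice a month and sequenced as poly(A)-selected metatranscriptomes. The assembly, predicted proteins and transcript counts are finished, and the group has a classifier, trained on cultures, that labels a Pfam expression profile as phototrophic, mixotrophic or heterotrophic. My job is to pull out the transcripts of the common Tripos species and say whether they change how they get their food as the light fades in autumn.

A species bin holds only transcripts that resemble its reference, so a gap in the reference looks like a gene switched off. The same reads could therefore give me an autumn switch with one database and none with another. Changing cutoffs or depth would leave those gaps in place.

So I need to bin twice, against EukProt and PhyloDB separately, with identical settings. I'll check their Tripos coverage, add missing local transcriptomes and note shared sources, which weaken any agreement. Best hits above 90% identity will do as an unvalidated start.

For each profile, I'll keep the model's features, zero-fill absent ones and apply the training scaler. I'll classify those passing the completeness rule, then plot each database's monthly majorities side by side.

Both could be wrong, so I'll also sum transcripts per million by KEGG pathway within each bin. Do photosynthesis and carbon fixation fall relative to digestion, fatty acid degradation and autophagy, and does that suit Tripos biology?

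I'll report a predicted shift only if both databases and the pathways support it. Confirmation would take feeding measurements.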